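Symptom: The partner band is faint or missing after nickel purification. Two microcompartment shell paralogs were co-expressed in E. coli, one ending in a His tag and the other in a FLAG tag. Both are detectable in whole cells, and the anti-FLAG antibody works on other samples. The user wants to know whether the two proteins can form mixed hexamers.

Possible cause: The tag positions may be hiding association. C-terminal tags are generally well tolerated by CcmK proteins, but in some pairs they compromise the bait, and same-end tagging can weaken the signal. Longer exposures fix neither problem.

First check: Look for bait in the eluate. An aggregating partner can abolish its recovery, which makes a blank blot uninterpretable.

Remedy for Synechocystis CcmK3 and CcmK4: Use N-terminally His-tagged CcmK4 with C-terminally FLAG-tagged CcmK3. CcmK4 tagged at its C-terminus gives multiple bands, probably through proteolysis.

Remedy for an untested pair:

1. Express each protein alone, tagged at either end, and note extra bands and insolubility. Retain insoluble versions, since a partner may rescue them.
2. Co-express all four combinations of tag positions in parallel.
3. Alongside them, co-express His-tagged and FLAG-tagged copies of the bait as a standard for efficient mixing.
4. Adopt the combination with plentiful, intact bait and the strongest FLAG band.

Limits: The same-end effect is known only from qualitative blots. Opposite ends will not always win, so screen each new pair.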